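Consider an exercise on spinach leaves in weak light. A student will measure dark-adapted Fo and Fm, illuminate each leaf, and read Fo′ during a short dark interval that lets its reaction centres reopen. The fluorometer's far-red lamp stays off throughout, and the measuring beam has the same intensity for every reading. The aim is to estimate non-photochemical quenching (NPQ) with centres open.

Both minima are read under an identical beam, without far-red. Trouble arises when a built-in far-red lamp boosts that beam, enlarging Fo′ and shrinking calculated NPQ. One detects this by switching the lamp over an inert fluorescent standard and a blank, and first tries correcting for any change. This exercise has no such boost to remove. Nor would a result below closed-centre NPQ imply one, as wild-type Arabidopsis falls about a third short even after correction. The student should calculate (Fo/Fo′ − 1) × Fm/Fo as usual.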